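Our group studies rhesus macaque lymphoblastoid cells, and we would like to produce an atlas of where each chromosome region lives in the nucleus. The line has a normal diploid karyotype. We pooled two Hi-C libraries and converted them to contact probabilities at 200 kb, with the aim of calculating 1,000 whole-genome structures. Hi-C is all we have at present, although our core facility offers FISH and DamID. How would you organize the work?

The decisive choice is to retain contacts between chromosomes down to a probability of about 0.002. Trimming at 0.01, or even 0.008, removes a vast number of rare contacts that jointly position the chromosomes. Your atlas would have distorted radial profiles and weakened A/B segregation.

1. Set the interchromosomal endpoint to 0.002, independently of the intrachromosomal one. Among S structures, a contact of probability p appears in about S × p, so your rarest will appear twice. Being that close to the sampling limit does not make them dispensable.

2. Work downward in stages, for example ending with 0.02, 0.008, 0.004 and 0.002. Within each stage, assign contacts to structures, optimize coordinates, and repeat until convergence.

3. Make independent runs, and compare radial profiles and compartment segregation over the closing stages. Differences between stages that exceed those between runs show continuing cutoff dependence. Do not stop because violations are low, as they describe only the contacts already included.

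4. Order FISH or lamin DamID and reserve it for validation. Sensible distances within chromosomes do not establish correct nuclear positions.

5. If your libraries captured few interchromosomal contacts, add both DamID and FISH restraints, leaving some measurements unfitted. Consider DamID too if you later study flat nuclei, where Hi-C alone can predict lamina association poorly.

6. Recalibrate if you change the bin size, population size or modeling method. Take one population as ground truth, simulate its contact map, and rebuild it at several cutoffs with three replicates each. Adopt a cutoff that recovers the known radial profiles.

The basis for 0.002 is narrow and purely simulated, and neither lower values nor ligation noise have been assessed. Step 6 lets you check it with your own software, while step 4 is especially important if your map is shallow or noisy.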